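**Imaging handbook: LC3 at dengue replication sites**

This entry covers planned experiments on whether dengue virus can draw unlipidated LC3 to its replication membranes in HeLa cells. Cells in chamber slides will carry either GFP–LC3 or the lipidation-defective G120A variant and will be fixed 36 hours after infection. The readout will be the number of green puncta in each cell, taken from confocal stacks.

1. Seed ATG5 knockout HeLa beside the parental line from the first experiment, and give each line each reporter separately. Dengue induces G120A puncta in the knockout but hardly any in parental cells, so parental slides alone would falsely indicate that lipidation is required.
2. Blot the knockout after 50 μM chloroquine. It must lack LC3-II, or leftover lipidation could explain its puncta.
3. Match expression across the four combinations, because reporter abundance affects counts.
4. Assign each combination mock, dengue and two-hour starvation chambers. Starvation should raise puncta only in parental cells with normal GFP–LC3, which shows that the set can recognize a lipidation-dependent response.
5. Subtract each combination's own mock count, since resting levels can differ.
6. Stain for p62 and a replication-membrane marker. Knockouts build up p62, which binds G120A, so a green dot could be an aggregate.
7. Record lipidation as dispensable in the knockout if both reporters reach the marked membranes there. Record support for a requirement only if parental GFP–LC3 alone responds and the membranes still form in the knockout.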